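A feeble chemical effect can dominate an experiment when the substance responsible is plentiful enough. Solvents offer good examples.

DMSO is used to deliver test compounds to the RNA-cutting enzyme RNase P. With a simplified substrate and plenty of salt, the enzyme tolerates it well. With a more natural substrate and less salt, a few percent slows cutting, possibly by loosening the RNA's fold or its binding.

Pyridine is the customary liquid in which to attach phosphate-linked groups to sugars. Given a reactive sugar, however, it can push off the phosphorus group and take its place, at the product's expense. Each solvent is chosen as a setting for the chemistry and ends up changing it.

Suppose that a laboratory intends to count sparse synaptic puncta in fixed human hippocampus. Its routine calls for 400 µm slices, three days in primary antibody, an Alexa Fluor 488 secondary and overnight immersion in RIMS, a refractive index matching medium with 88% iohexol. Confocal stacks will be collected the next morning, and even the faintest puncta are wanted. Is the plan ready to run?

The label will sit in a vast excess of something chosen purely for its optics. Iohexol occupies the solvents' position, and the dye is exposed to it as the RNA and sugar are to theirs. The analogy cannot say what follows, but the effect is known, even though its mechanism is not: iohexol dims xanthene dyes, Alexa Fluor 488 included, and the loss grows with concentration. The count risks coming out low.

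Before running, prepare OPTIClear, which uses less iohexol and recovers the index with other solutes. Dissolve 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in water, adjust to pH 7–8 with hydrochloric acid, and bring to 10 mL. Incubate slices for six hours at 37 °C and image promptly. Dimming is reduced but persists, and the benefit for sparse puncta is an extrapolation, so first compare both media on spare slices, at the surface and at the deepest plane required.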